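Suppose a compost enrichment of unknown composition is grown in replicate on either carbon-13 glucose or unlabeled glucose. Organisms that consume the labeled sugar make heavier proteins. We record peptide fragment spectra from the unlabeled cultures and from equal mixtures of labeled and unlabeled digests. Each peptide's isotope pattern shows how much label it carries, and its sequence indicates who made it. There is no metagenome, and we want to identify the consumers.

Candidate sequences must come from the unlabeled spectra themselves. A peptide P is usually fragmented several times. A clean spectrum yields P with high confidence, while a gapped one may yield a same-mass variant V, typically with lower confidence.

If both enter the database, they compete for P's spectra. V was fitted to the observed peaks, noise included, so it can outscore P. Sharing most of P's fragments, it also beats decoys. P's label is now attached to V, and deleting V from the output does not reinstate P.

Now raise the confidence cutoff before searching. Let L count correct labeled peptides lost from the database, and G those that win once their variants disappear. The net change is G − L, which can be positive. Filtering existing hits forces G to zero.

Hence, start with Casanovo scores above 0.99 and search without cleavage at a 1% false discovery rate. The argument fixes no optimum, so search anew at neighboring cutoffs, maximizing labeled peptides that occur in at least two samples and match plausible references.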